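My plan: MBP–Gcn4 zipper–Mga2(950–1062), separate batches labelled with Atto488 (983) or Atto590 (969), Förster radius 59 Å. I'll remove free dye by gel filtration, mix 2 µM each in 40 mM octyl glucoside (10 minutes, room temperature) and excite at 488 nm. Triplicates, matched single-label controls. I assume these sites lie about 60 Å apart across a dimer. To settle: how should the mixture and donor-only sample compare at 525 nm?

The mixture should be dimmer at 525 nm than the matched donor-only sample, by roughly a quarter if labelling and subunit mixing are complete.

At 60 Å with a Förster radius of 59 Å, transfer efficiency is 1/[1 + (60/59)^6], or about 0.47. Gcn4 zippers generally exchange partners over seconds to minutes, and random pairing at 1:1 gives half the donors an acceptor partner. Donor emission should therefore fall to about 76% of the control. Incomplete labelling or exchange would make the drop smaller.

Could separate donor-only and acceptor-only dimers produce this by colliding? At 4 µM total protein, dimers are roughly 900 Å apart, about fifteen Förster radii, and move only around 10 Å during the donor's few-nanosecond lifetime. Micelles also outnumber dimers by roughly a hundredfold, so chance sharing is rare. Such encounters contribute negligibly.

The drop at 525 nm can be read as transfer within mixed dimers, and should come with extra emission near 625 nm above the summed single-label controls.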